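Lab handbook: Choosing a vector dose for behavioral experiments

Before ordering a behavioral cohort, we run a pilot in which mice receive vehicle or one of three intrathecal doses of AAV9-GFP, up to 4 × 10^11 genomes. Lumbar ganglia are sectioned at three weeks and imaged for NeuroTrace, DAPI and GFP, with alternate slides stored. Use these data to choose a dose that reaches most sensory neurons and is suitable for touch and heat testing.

1. Code the slides, hide GFP and outline nucleated NeuroTrace-stained neurons (N), so that brightness cannot steer selection.
2. Reveal unsaturated GFP and add overlooked cells with neuronal size, shape and a nucleus. Heavy expressers can lack NeuroTrace, which could make the top dose look less effective than it is. List doubtful profiles separately.
3. Set one threshold from vehicle ganglia to keep doses comparable. Count positives among the original outlines (P) and the additions (A).
4. Tabulate 100 × (P + A)/(N + A) and 100 × P/N for each mouse. Keep both, because the adjustment has not been validated and may change little.
5. Log clusters of small, packed nuclei without counting them as neurons, since satellite cell nodules can occupy the sites of dead cells.
6. Stain stored slides with hematoxylin and eosin, and grade them blind from normal, through increased mononuclear cells, to nodules. A damaged ganglion can still yield an excellent percentage among its survivors.
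7. Choose a dose with adequate coverage and negligible lesions, because neuronal loss could itself alter behavior. Reassess whenever the lot, transgene or endpoint changes.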